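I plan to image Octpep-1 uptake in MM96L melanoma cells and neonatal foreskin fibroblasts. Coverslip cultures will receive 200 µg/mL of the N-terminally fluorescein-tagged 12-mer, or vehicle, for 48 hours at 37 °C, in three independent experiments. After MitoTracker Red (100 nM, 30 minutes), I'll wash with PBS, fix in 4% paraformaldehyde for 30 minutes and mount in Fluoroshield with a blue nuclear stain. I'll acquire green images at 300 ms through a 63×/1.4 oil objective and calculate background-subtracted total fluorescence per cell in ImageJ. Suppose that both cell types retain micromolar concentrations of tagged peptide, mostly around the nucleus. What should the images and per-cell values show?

Your green channel will count anything that emits under blue excitation, including flavins and fixation products as well as fluorescein. With no uptake, you would see a faint cytoplasmic glow, possibly strongest around the nucleus, that was equal in treated and vehicle cells. To mislead you, that glow would have to rival micromolar fluorescein and increase with treatment. Fluorescein is far brighter than the endogenous emitters, and 30 minutes in paraformaldehyde usually adds only modest background, which your vehicle coverslips measure directly. MitoTracker Red should contribute little through standard green filters and is present in both groups.

Could the signal be hidden instead? Fluorescein dims in acidic endosomes and lysosomes, which often cluster near the nucleus. That would matter in live cells, but fixation and washing collapse those pH gradients, leaving the dye in a buffered antifade mountant.

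Given the retention you describe, you should see clear green perinuclear fluorescence, probably partly punctate, around blue nuclei in both cell types, with background-subtracted totals well above their respective vehicle controls. A 300 ms exposure at 1.4 NA should be ample, so check for saturation before fixing the settings. The totals needn't match between cell types, since larger cells hold more dye at the same concentration. The result would support uptake of the labelled material by both melanoma cells and fibroblasts, although fluorescence alone won't show that the peptide is still intact.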